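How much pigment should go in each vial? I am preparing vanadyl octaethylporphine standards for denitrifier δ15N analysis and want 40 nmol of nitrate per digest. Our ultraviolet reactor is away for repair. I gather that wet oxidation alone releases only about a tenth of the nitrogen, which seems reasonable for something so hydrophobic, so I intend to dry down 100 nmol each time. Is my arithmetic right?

The arithmetic works, but that yield belongs to a particular recipe. With enough base, persulfate turns nearly all the nitrogen in this dried compound into nitrate, with no lamp involved. Your vials would then contain about 400 nmol, ten times your target. Use 40/4 = 10 nmol of pigment.

Dissolve 1.35 g of recrystallized potassium persulfate and 2.0 g of sodium hydroxide per 100 mL, giving 0.05 M and 0.5 M. The hydroxide is the amount to watch. Persulfate generates acid as it breaks down, and insufficient base is the likely, though unproven, reason for the poor recoveries you have heard about.

Dry the aliquots thoroughly in combusted vials, add 1 mL of reagent, cap tightly, and try 55 minutes at 120°C. Include blanks. Divide blank-corrected nitrate by 40 nmol to get your recovery, and if it disappoints, examine the alkalinity before worrying about solubility.

Support for skipping irradiation is narrow and covers only pure standards. Save any natural extracts until the reactor returns and you can compare treated and untreated splits.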